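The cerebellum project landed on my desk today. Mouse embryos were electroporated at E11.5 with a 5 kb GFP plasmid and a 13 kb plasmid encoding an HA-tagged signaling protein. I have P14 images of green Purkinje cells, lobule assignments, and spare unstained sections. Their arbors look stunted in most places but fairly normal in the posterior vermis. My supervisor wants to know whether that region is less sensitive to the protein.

Before comparing regions, I need to know whether those green cells received the protein's plasmid. Tissue seems to sieve DNA during the pulses, letting small, supercoiled molecules reach cells farther from the ventricle. In cortex, that leaves earlier-born, deeper neurons with only the small plasmid, the reverse of what dilution would suggest. Purkinje cells form a monolayer, so the separation is territorial. The posterior vermis has a thicker progenitor zone and is just where I should expect GFP-only cells.

I'll stain the spare sections for HA, score the fraction of green cells expressing it in each region, and compare arbors among confirmed expressers within each animal. Animals will be my replicates.

For new surgeries, I'll build a 13 kb reporter, keep both stocks cold, and check uncut samples for similar supercoiling. I'll mix them equimolar, at no more than about 4 µg/µL total. Adjusting the old mix's ratio would leave the difference in reach. The mechanism is only inferred from expression, so I'll verify co-expression across lobules in a pilot.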